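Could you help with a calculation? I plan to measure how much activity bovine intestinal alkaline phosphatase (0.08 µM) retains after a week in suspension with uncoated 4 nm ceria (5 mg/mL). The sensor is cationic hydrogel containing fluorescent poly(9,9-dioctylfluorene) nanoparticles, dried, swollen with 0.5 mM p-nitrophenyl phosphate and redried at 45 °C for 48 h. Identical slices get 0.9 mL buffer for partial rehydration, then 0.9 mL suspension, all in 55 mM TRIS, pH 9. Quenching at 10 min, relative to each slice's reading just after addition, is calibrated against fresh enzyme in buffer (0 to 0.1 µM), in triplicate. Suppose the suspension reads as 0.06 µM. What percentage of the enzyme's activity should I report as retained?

The arithmetic gives 0.06/0.08 = 75%, provided the standards undergo the same twofold dilution. But that assumes only the enzyme makes the quencher, p-nitrophenol, so consider what a substrate molecule meets.

It first spends two days drying at 45 °C, where it might hydrolyse. The calibration slices share that history, and your initial reading largely removes the background. Then the gel rehydrates, and the substrate encounters both enzyme and bare ceria, at the gel surface or after diffusing out. Surface cerium binds phosphate esters and cleaves them, releasing the same yellow p-nitrophenolate as the enzyme does.

That encounter is unlikely to be rare. Your 4.5 mg of 4 nm ceria offers roughly 1 m² of surface, or around 10 µmol of surface cerium, against 0.5 µmol of substrate per millilitre of loading solution. Even one reaction at a small fraction of those sites would matter, and there is far too little protein to cover them. This product accumulates after your initial reading, so normalisation removes ceria's steady absorbance but leaves its catalysis. Meanwhile, the enzyme has had a week to adsorb and possibly unfold, and could be largely inactive while the slice still quenches.

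I wouldn't report a retained percentage from this reading, since 75% is the suspension's apparent activity and probably overstates the enzyme's. Run identically aged ceria alone, and calibrate with fresh enzyme added to that ceria just before measurement, because the two compete for substrate and simple subtraction may fail. Include enzyme aged without ceria. If ceria alone consumes most of the sensor's range, you will need a different assay.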